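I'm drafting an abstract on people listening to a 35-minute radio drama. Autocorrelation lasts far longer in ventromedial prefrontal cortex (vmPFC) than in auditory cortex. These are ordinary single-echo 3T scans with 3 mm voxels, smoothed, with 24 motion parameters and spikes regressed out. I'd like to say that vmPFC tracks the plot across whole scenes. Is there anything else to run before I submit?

Submitting now could credit the plot with persistence that comes from poor signal. In scans like yours, the noisiest vmPFC voxels often have the longest autocorrelation, even after thorough motion regression. Noise near the sinuses seems to wander slowly, so you cannot assume it merely adds whiteness and works against your finding.

Go back to the images that still contain their mean, and use that mean over the temporal standard deviation as each voxel's temporal signal-to-noise ratio (tSNR). Graph vmPFC decay time against tSNR. Some groups see the inverse relationship and others do not, which makes this check essential.

Next, remove the tSNR trend by linear regression. Find an independent long listening dataset, ideally from a different machine, give it its own regression, and see whether the leftover maps correlate. Also compare vmPFC with auditory voxels of similar tSNR, and say so if too few overlap.

If both checks hold, write that vmPFC is slower and has repeatable structure after adjustment. Leave out the claim about scenes, because the number of seconds depends heavily on acquisition, and even repeatable structure may be artifact.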